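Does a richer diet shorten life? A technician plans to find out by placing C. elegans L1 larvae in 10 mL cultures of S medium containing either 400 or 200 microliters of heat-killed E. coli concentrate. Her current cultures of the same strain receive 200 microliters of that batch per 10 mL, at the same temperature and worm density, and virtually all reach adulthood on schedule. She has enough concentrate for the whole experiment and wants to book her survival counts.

**1. Under what conditions would a twofold difference in food threaten this design?**

It would be a threat if the smaller portion of heat-killed bacteria fell below the amount known to support development. Such food may only just meet larval needs, probably because heat damages essential nutrients. Cutting a working ration in half can then leave larvae stalled as dauers, even though live food can withstand something like a thirtyfold cut. Any adults that did emerge would be a selected subset. Support for the exact margin is limited, so an untried reduction calls for a week of maturation counts, or for delaying the reduction until adulthood.

**2. Which fact settles the matter here?**

Her lower dose, 200 microliters, already brings virtually all larvae to adulthood with this batch, strain, temperature and density. She has made the twofold difference by doubling a proven ration. Even if 200 microliters lies just above the minimum, neither group goes below it. Her current cultures supply the evidence that a pilot would provide, so she can begin both diets at L1 and book the counts.

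**3. What should she do from setup to analysis?**

She should distribute synchronized larvae at random among replicate flasks of the two diets, keeping the final volume and worm density equal. She should store and handle the concentrate as she does now. When the worms mature, she should make the routine check of adulthood and record that date as day zero for each flask. She should then maintain the assigned food levels, exclude progeny in the same way in both groups, and score survival every two or three days until all animals have died or been censored as lost. Finally, she should plot Kaplan–Meier curves, compare them by a log-rank test, and check consistency among flasks. Her conclusion will concern diet from hatching onward.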